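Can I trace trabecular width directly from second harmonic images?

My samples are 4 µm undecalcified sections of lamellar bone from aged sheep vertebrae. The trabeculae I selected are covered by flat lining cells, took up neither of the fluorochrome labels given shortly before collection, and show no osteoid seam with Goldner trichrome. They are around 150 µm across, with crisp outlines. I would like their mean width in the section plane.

Best answer: Yes, trace the outlines and measure them as you normally would.

The second harmonic outline becomes misleading where lamellar bone is being formed. There, a band of deep unmineralized osteoid can shine more strongly than the mature bone beneath it, although it holds far fewer fibrils. Someone who takes that band for bone pushes the boundary outward by several micrometers, and needs a registered mineral map of the same section to put it right.

Your surfaces are resting. Flat lining cells, no label uptake and no seam together show that there is no appreciable osteoid band to include by mistake. At the scale of these trabeculae, the collagen edge and the mineralized edge effectively coincide, so extra mineral mapping would add little.

Calibrate the pixel size, apply one edge criterion throughout, and measure perpendicular to each trabecula's long axis at regular intervals. Average within each animal before comparing animals, and report the result as the two-dimensional width of resting trabeculae.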